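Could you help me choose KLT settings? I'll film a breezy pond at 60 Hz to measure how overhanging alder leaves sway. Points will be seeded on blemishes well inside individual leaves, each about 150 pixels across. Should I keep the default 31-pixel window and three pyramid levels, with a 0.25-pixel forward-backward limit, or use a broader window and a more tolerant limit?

A breezy pond makes me ask whether the tracked features look alike and change shape between frames. Where they do, a tracker can leap to the wrong place, probably because a small patch fits a neighbouring feature as well as the original. On bare ripples this inflates velocity variance, and calls for a window near 129 pixels, one level and an 8-pixel limit.

That confusion needs ripples inside the window, though. Yours will contain part of a solid leaf, with markings that persist from frame to frame, and broadening it would only risk taking in background.

Take your first option. Set BlockSize to [31 31], NumPyramidLevels to 3 and MaxBidirectionalError to 0.25, which suit distinct objects such as foliage, and calculate the sway from successive positions as usual.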